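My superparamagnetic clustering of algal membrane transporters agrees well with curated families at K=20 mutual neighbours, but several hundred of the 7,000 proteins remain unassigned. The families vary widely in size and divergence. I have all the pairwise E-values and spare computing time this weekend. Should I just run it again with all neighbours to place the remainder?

Increase K through 2, 6, 20, 64 and all neighbours, freezing assignments as you go. At each stage, keep clusters that melt without subdividing, and replace each with its member of smallest summed distance. Pass these representatives and the unassigned transporters onward.

A complete rerun adds edges inside and between good families. Newcomers may be mostly right while previously placed proteins supply most added errors. That pattern is not widely tested, so score shared, gained and lost proteins separately. Freezing retains early mistakes too, so check every stage and stop when additions become unreliable.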